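A hasty reader, seeing no effect of NSD1 knockdown in HepG2 liver cancer cells, might call the enzyme redundant. In fact the line has scarcely any NSD1 RNA to remove, and extra sequencing replicates would probably just measure noise and off-target effects.

Replication is equally powerless when a mutant virus and its repaired control differ by unnoticed mutations outside the edited gene. Every assay faithfully reproduces their influence. Both errors reside in the starting material, beyond the reach of repetition.

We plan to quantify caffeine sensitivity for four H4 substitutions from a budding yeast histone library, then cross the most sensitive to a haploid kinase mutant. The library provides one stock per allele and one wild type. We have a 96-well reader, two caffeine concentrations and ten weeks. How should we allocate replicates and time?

All wells filled from one stock inherit its oddities. Like HepG2, it may not be what we assume, and like the virus, it may differ from its control elsewhere. Tight error bars could thus support the wrong ranking.

Even strong phenotypes in these libraries can disappear or become more severe on rebuilding, though why is unsettled. Strains may also be diploid despite mating normally. Give the first weeks to integrating each allele, and the wild type, into a fresh haploid, then crossing in the second H3-H4 deletion. Use several independent isolates as the replicates: three for each of five genotypes, at zero and both caffeine doses, fill 90 wells in duplicate. Schedule flow cytometry before every cross, and leave time to confirm that sensitivity segregates with the allele.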